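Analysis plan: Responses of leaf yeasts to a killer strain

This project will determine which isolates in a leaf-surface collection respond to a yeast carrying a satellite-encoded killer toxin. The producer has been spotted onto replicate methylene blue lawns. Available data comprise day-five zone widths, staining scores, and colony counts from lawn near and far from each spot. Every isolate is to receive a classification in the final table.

Negative classifications will be deferred, because all three measurements can overlook nonlethal elongation within a late, white, raised halo. Apparent negatives will be replated with the producer and its confirmed cured derivative. As published evidence on timing is thin, a known halo-forming pair will set the endpoint.

We will score rings and compare elongated-to-normal cell ratios beside both spots and in distant lawn, using about ten independent replicates. Only changes absent around the derivative will be attributed to toxin. Inhibition, death and morphology will be reported separately, and "no response detected" will require all three to be negative with working controls.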